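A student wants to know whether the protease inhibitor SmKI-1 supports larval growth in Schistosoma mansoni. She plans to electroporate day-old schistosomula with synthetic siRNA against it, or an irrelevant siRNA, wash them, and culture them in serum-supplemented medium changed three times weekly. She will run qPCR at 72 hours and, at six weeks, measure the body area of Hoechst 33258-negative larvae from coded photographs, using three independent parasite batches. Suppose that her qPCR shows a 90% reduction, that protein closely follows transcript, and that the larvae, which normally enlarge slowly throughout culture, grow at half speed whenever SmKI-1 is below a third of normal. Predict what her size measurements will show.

The main question is whether one siRNA pulse, checked at three days, can govern growth over 42 days. In rapidly dividing mammalian cells, silencing fades within about a week, largely because daily doubling dilutes the loaded silencing complexes. Cultured schistosomula enlarge far more slowly, much of their tissue is non-dividing, and RNA interference in them commonly lasts for weeks. Medium changes do not remove guide strands already loaded inside cells.

Dilution can be estimated roughly. If suppression scales with guide concentration, expression rises from a tenth to a third of normal after a four- to fivefold dilution. Suppose that controls double in area over six weeks, which means nearly tripling in volume. Larvae growing at half speed would increase in volume only about twofold, leaving expression near a fifth of normal. Guide degradation could use up the remaining margin late in culture, but erasing most of the effect would require recovery within the first week or two, which is unlikely here. Even after recovery, normal growth would not restore the size already lost.

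A slow onset matters little either. Because protein follows transcript, it is below threshold by day three, so less than a tenth of the experiment is missed.

The viable SmKI-1 siRNA larvae should therefore be measurably smaller than controls at six weeks, having gained about half as much area, or somewhat more if silencing wanes. If controls double, their final area would be roughly 20–25% smaller. A six-week qPCR would show whether suppression lasted throughout.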